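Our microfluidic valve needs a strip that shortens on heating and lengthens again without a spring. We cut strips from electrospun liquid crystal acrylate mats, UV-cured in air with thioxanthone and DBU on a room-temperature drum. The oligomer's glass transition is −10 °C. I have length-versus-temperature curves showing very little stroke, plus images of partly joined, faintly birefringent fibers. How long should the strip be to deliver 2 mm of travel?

Remake the mat before sizing the strip, because your stroke probably reflects alignment lost before gelation. Collect with the drum infrared-heated to roughly 50 °C, provided the uncured oligomer clears above that. Although cool collection sounds safer, crosslinks are what preserve orientation, and faster curing can apparently outweigh faster relaxation. The gain is uncertain, so compare against an unheated mat by electron and polarized microscopy after a dichloromethane wash. Then cycle the better mat without load, and divide 2 mm by its reversible fractional contraction to get a minimum length.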